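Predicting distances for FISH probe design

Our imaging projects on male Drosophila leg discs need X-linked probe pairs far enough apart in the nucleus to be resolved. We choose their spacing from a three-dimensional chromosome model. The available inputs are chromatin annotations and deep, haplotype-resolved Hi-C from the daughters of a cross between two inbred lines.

Refold the model without its homolog before choosing probes.

1. Fit the female data with two tethered chains, because even phased cis reads describe paired chromosomes.
2. Separate the chains, remove the tethers and rerun the dynamics with chromatin states fixed. This isolates unpairing, which apparently increases flexibility and favours distant contacts. Downsampling cannot mimic it.
3. Choose spacings from the unpaired structures, since loci may lie closer than female data imply.
4. Image a few pairs in males first, because the flexibility is inferred from modelling and male X activity also differs.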